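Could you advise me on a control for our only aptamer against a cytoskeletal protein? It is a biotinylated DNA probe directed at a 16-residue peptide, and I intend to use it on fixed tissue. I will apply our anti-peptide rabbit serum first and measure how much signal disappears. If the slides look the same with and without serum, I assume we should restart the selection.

Unchanged slides can arise when the aptamer binds something else, but also when it binds the intended protein. Polyclonal antibodies can leave room for an aptamer on a peptide as short as yours. Escape from blocking is known for a PTEN peptide with rabbit antiserum in fixed mouse cerebellum, so check whether it applies here.

The key experiment asks whether your aptamer binds peptide already held by those antibodies. Prepare washed protein A beads from immune and pre-immune serum. Give each an hour with either 3 µM peptide or buffer, and wash three times. Add 1 µM aptamer for an hour and wash three more times. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and count copies in replicates by real-time PCR. Enrichment requiring both peptide and immune antibody removes your reason for restarting. Without enrichment, verify peptide capture and regard specificity as unresolved.

Next, stain with 250 nM aptamer pre-incubated with a 50-fold molar excess of recombinant protein, looking for reduced signal, and blot an aptamer pull-down for the target. Include an unrelated aptamer in both. Knockout tissue tests specificity more strongly. Hold off on reselection until you have these results.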